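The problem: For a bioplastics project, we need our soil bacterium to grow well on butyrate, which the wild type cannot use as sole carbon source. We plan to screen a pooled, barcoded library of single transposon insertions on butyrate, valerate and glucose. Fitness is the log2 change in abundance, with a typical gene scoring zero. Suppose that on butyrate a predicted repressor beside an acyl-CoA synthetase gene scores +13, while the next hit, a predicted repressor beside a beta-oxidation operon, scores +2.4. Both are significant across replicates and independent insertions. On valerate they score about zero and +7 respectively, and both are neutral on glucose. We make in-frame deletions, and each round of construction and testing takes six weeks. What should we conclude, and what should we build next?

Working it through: A score of +13 is about eight thousandfold enrichment, while +2.4 is about fivefold. My first impulse is to delete the top repressor and ignore the other. But the typical mutant cannot grow on butyrate, so zero means roughly standing still. The top score shows escape from that state, without showing that growth is fast enough for production.

Could either hit be a chance secondary mutation? Independent insertions make that unlikely. A general growth advantage doesn't fit the neutral glucose scores. A transposon also carries a promoter for its marker, which could drive a neighboring gene in a way that a clean deletion would not. That remains a risk, though losing a repressor is the simpler explanation, and I can check it in the existing data.

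What does valerate tell me? The second mutant scores +7 there, so its lesion can matter greatly to fatty acid use, while the first does nothing. A plausible reading is that valerate is already activated adequately and is limited by beta-oxidation, whereas butyrate is limited first by attachment to CoA. Releasing the synthetase would lift that barrier and could leave beta-oxidation as the next one. Releasing beta-oxidation alone would help only slightly, because little butyryl-CoA reaches it. That fits +2.4 well.

The library holds one insertion per cell, so it never tested that combination, and the small score cannot measure the second deletion's value once activation is fixed. The second mutant might instead be feeding on products leaked by the winner, or the operon might already be induced once butyryl-CoA appears. Either could make the double no better than the single, but waiting to find out could cost another six weeks.

I am fairly confident that the first deletion will permit growth, and think it more likely than not that the second will improve it. After checking that insertions in both orientations score well, I will build the double deletion in this round, alongside both singles, and compare growth rate and yield in separate cultures on butyrate.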